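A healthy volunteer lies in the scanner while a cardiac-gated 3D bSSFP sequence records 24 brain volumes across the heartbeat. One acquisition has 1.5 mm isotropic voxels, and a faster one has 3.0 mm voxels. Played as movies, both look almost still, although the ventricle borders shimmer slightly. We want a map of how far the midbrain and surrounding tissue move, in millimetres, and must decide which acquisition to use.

Suppose tissue keeps its brightness while moving by u, so that I(x,t) = I₀(x − u). A local complex filter gives a response R with amplitude A and phase φ. Translation shifts that phase. Defining Δφ as reference minus current phase gives, to first order, Δφ = ∇φ·u. This is the basis of phase-based optical flow.

Displacement is therefore essentially a ratio, Δφ/|∇φ|, which blurring need not reduce. Moreover, voxels containing both tissue and cerebrospinal fluid can violate constant brightness, adding phase changes that pass for motion. Any error in voxels also doubles in millimetres between 1.5 and 3.0 mm. These mechanisms are untested, but qualitative evidence indicates that estimates can grow above about 1.8 mm despite matched matrix and physical smoothing.

1. Choose the 1.5 mm acquisition, and keep that resolution for comparisons.
2. Filters depend on matrix size, so pad to a common matrix. Image padding preserves spacing, whereas k-space padding changes it.
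3. Each filter constrains one direction, so decompose every frame with a six-orientation complex steerable pyramid.
4. The motion is periodic, so concatenate five cycles and retain harmonics one to four of Δφ.
5. Differentiating R = A·exp(iφ) gives ∇φ = Im(conj(R)∇R)/A². Demodulate before differentiating numerically, then restore the carrier analytically.
6. Weak responses have unreliable phase, so minimise Σ W·A²(∇φ·u − Δφ)² over orientations, the two finest levels and a Gaussian window W. Begin with σ = 6 mm, here four voxels. Multiply u by the voxel spacing.
7. Amplify levels and bands separately, keeping those with coherent motion. Widen σ until the field stabilises, then freeze the settings.
8. Mask motion exceeding 1.5 voxels, where linearisation fails. Record heart rate and look for global flicker, since both affect amplitude.

Report apparent displacement, and check it against DENSE or time-integrated phase-contrast velocity. Admit the 3.0 mm data only if repeat scans show agreement within scan-rescan variability, because no established factor corrects them.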